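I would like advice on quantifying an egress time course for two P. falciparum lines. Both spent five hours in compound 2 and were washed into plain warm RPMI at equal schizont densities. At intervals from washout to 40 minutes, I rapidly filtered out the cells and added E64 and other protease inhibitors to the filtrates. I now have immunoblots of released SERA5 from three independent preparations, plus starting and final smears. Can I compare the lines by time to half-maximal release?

Yes, that comparison suits your experiment. E64 becomes a timing concern when living schizonts encounter it, because it can delay vacuole rupture and poration as well as block the final rupture. Laboratories differ on that delay, so check it with parallel treated and untreated cultures if you ever use it on cells. Yours went into filtrates after the cells had been removed and could not have changed when they egressed.

Quantify the bands within the linear range of detection, using equal loaded volumes. Subtract the time-zero signal, confirm that each curve reaches a plateau, and express each point as a fraction of that plateau. Interpolate the time from washout at which release reaches 50%.

Calculate the difference between lines within each preparation, then report the mean difference and its confidence interval. Use the smears to estimate the fraction of schizonts that remained unruptured, since scaling to a plateau conceals incomplete egress. The inhibitors in your filtrates call for no correction or repeat.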